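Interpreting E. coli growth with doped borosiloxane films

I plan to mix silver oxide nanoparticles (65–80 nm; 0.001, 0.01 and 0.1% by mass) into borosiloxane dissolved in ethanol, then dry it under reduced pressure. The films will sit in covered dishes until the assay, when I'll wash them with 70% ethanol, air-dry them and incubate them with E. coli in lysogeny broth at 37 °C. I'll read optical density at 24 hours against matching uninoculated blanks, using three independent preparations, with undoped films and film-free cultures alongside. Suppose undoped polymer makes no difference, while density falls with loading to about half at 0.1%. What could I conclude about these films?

Let's first see whether there is enough silver. If we assume 0.1 g of film in 5 mL of broth, the top loading supplies roughly 20 mg/L if everything escapes, and the others 2 and 0.2 mg/L. Silver inhibits E. coli in rich broth at roughly a few mg/L. Much will remain embedded or be bound by chloride and broth components, so partial inhibition at the top loading is reasonable.

Could the particles clump during storage? Borosiloxane flows slowly, so they aren't fixed in place. At 0.1%, they sit roughly a micrometre apart. With an assumed viscosity of 10,000 Pa·s, we get diffusion of about half a micrometre a day, but they are small targets, so appreciable pairing takes roughly a month, and longer at lower loadings. That could alter potency in old films, so we should record their age. It would most likely weaken the effect, and would not create a false dependence on loading.

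We should also consider the wash, since the polymer was processed in ethanol. A long soak could strip material, but 30% water makes ethanol a much poorer solvent for siloxanes, and a brief rinse should mainly affect the surface. Lost silver would again reduce activity. Residual ethanol or boric acid leaching into the broth would also affect the undoped films, which show no inhibition, while the matching blanks cover turbidity from shed material.

We can therefore conclude that silver oxide doping gives these films a loading-dependent inhibitory effect on E. coli growth, roughly halving the 24-hour optical density at 0.1% for this ratio of film to broth. That applies to the films as washed and tested. It doesn't establish killing, a halved growth rate, shelf life, or whether released silver or surface contact is responsible.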